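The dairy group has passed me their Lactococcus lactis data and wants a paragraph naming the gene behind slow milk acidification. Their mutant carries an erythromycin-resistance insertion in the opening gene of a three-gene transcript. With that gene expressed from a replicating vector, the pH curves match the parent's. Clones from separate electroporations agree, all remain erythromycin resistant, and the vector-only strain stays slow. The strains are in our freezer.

Before I name anything, I need to know whether the faster strains also regained the other two gene products. The cloned gene gives the plasmid somewhere to recombine. Crossing over beyond the insertion would put its promoter in front of the remaining operon and keep erythromycin resistance. That could happen in every electroporation, while the bare vector would have no such opportunity. I know of only indirect support for this explanation, and no rate for Lactococcus.

I will repeat the milk assay with parent, mutant, vector-only and rescued strains, sampling those same cultures for RT-qPCR of genes two and three. On DNA from the rescued clones, I will run vector-to-chromosome PCR for integration and PCR from outside the cloned region for repair.

If acidification recovers while both genes remain silent, I can write that the first gene suffices. If their transcripts return, my paragraph can name only the operon. I would then ask for an unmarked in-frame deletion, complemented from a distant site with minimal shared sequence, and check its expression too.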